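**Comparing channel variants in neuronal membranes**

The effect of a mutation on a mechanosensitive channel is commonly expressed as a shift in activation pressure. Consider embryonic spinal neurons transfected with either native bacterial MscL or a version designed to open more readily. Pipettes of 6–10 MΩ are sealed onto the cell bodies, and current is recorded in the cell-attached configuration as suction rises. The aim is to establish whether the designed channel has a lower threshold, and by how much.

A threshold is interpretable only when the type of response is known. *Partial responses*, consisting of brief, small events, are common early in a recording. *Full responses* often succeed them and are distinguished by greater amplitude, lower noise and rapid closure. Because variants may separate only in the latter class, treating this transition as drift can conceal even a nearly twofold difference.

Each patch is therefore cycled to approximately 150 mmHg, at a fixed rate and with fixed rests, until several full responses appear or a preset limit is reached. About ten cycles is a provisional choice. Sweeps that return to baseline are classified without knowledge of variant or pressure, and onset pressures are averaged by class within each patch. Variants are compared on full responses, with the cell as the statistical unit. Partial thresholds, cycles to conversion and the frequency of nonconversion are reported separately.

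The evidence for this practice is modest, and its explanation, a gradual loss of cytoskeletal support, is inferred. Excised patches and reporter-only neurons provide the necessary checks. Repeated cycling may be inappropriate for inactivating or tether-gated channels.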